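When a blocker disturbs two processes that feed one measurement, both effects get booked to the target on its label.

Gadolinium, for example, is used to measure a sodium leak into neurons. When calcium and magnesium are low, it appears also to block an unidentified current flowing outward. Near resting voltage, subtraction then yields a net figure smaller than the true leak.

Toxic liposomes aimed at macrophages in a mouse's abdominal cavity give the opposite risk. They reach the circulation and destroy most liver macrophages, even at a fraction of the customary dose. If both populations promote an outcome, the cavity's share is inflated.

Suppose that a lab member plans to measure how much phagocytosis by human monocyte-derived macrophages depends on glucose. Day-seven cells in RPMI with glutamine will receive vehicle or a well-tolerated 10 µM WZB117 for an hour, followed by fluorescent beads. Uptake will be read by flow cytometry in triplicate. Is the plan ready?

The whole estimate rests on one drug-minus-vehicle difference. Glucose transport is the intended target, like the leak or the cavity cells, and respiration is the possible bystander. Because respiration can help power engulfment, an inflated answer is likelier than a masked one.

In activated human CD4+ T cells, WZB117 can cut respiration from 1 µM, probably off-target, but abolishes glycolysis only near 100 µM. Tolerance is thus no evidence of selectivity. Results vary between laboratories, and the risk in macrophages is only suspected, so check before running:

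1. Record baseline oxygen consumption and acidification in glucose-free medium with glutamine.
2. Inject vehicle or 1, 5, 12.5, 25, 50 or 100 µM drug, and record for 25 minutes.
3. Add glucose to 1 g/L, then 2-deoxyglucose to 4.5 g/L to confirm that acidification is glycolytic.
4. Keep a dose only if glycolysis falls strongly while respiration and viability match vehicle. Recheck it under assay conditions.
5. Expect that none may qualify, and if so use glucose withdrawal and add-back.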